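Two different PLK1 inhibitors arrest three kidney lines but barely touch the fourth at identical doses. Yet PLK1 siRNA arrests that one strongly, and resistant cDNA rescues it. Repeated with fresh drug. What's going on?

The fourth line probably pumps the drugs out. Your rescue shows that it needs PLK1, and kidney lines can express plenty of ABCB1 (P-glycoprotein), which exports several PLK1 inhibitors, including volasertib and BI 2536.

I'd run both drugs from 1 nM to 3 µM, with and without about 100 nM to 1 µM tariquidar, alongside a sensitive line and a tariquidar-only control. Score phospho-histone H3 after 16 to 24 hours, and check target inhibition with phospho-TCTP Ser46 in nocodazole-arrested cells.

- If tariquidar restores arrest, it's efflux. Confirm by ABCB1 knockdown, since tariquidar also inhibits ABCG2 at higher concentrations, and use the combination for your experiments.
- If it doesn't and phospho-TCTP persists, try Ko143 for ABCG2, then check PLK1 abundance and sequence the kinase domain. One pocket mutation can affect two ATP-competitive drugs.
- If phospho-TCTP falls without obvious arrest, the cells may cycle slowly or slip out of mitosis before you score. Live imaging will show this. Residual activity may also suffice, in which case higher doses should work.

Keep serum and density matched across lines, and treat effects seen only at micromolar doses cautiously because they can be off-target. If the drugs remain ineffective, your siRNA with rescue is a sound way to continue.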